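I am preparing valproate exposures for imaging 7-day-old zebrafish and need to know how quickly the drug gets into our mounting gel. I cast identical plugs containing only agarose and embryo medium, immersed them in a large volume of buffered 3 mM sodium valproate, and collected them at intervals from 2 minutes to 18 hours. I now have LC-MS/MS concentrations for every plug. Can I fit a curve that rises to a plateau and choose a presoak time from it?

Yes, fit C(t) = Css × (1 − exp(−kt)), inspect the residuals, and presoak for at least 3/k to reach about 95% of equilibrium. That model can fail in living larvae, whose uptake and elimination may change, leaving valproate low and falling overnight despite a constant bath. Findings on that are mixed, so check it if you later measure fish. Your plugs contain only gel and medium, so nothing metabolizes or excretes the drug. Diffusion will bring them close to the bath concentration and keep them there.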